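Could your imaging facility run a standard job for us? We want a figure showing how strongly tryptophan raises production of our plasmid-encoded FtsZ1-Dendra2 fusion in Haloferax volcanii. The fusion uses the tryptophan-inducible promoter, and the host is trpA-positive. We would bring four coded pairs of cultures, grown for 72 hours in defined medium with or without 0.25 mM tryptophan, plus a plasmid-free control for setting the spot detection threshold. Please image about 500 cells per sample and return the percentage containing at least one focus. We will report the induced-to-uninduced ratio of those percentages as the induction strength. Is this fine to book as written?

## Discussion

The imaging itself is routine. Coded samples limit scoring bias, 500 cells gives a precise percentage, and the plasmid-free control should account for autofluorescence if it is grown alongside the others. What I need to work out is whether the percentage of cells with a focus tracks how much fusion they make.

FtsZ1 assembles at the division site, and assuming the chromosomal gene is intact, native protein provides a ring that even a small amount of fusion can join. That concentrates a weak signal into a detectable spot. Once a cell has one, making ten times more protein does not change its score.

So a lot depends on how dark the uninduced cells are. The tryptophan promoter is considered fairly tight, but your trpA-positive host makes its own tryptophan, and the fusion is on a plasmid present in multiple copies. Some basal production is plausible, and it could accumulate as growth slows over 72 hours. A threshold set on plasmid-free cells would correctly count those faint foci as real. If, say, 60% of uninduced cells scored positive, your ratio could never exceed about 1.7, however strong the induction. Ring frequency also varies with growth phase, which could shift the percentage independently of production.

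I cannot predict your basal level, but I think there is a substantial risk of badly understating induction, and I am confident the ratio would not measure fold production. I would not book it as written. Bring the same cultures, and ask us to measure mean Dendra2 fluorescence per unit cell area in all cells, outlined from transmitted light images, with identical, nonsaturating exposures. Subtract the plasmid-free background and report the induced-to-uninduced ratio for each of the four pairs, giving a lower bound if the uninduced signal is indistinguishable from background.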